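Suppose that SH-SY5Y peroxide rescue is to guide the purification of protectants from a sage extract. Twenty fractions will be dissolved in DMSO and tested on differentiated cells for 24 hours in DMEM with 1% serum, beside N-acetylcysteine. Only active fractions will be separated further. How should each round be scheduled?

Every round sends chemically different materials through the same test conditions. Such a filter selects for compatibility as well as merit, just as a standard alkaline buffer eliminates useful RNA-making enzymes that prefer acid.

Here the medium could divert the whole purification. For unknown reasons, DMEM can obscure protection by carnosic acid, itself a sage constituent, that Neurobasal reveals. Other constituents may or may not follow suit. N-acetylcysteine rescues in both media and cannot expose the loss.

Schedule six days of differentiation, a switch to serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day before treatment, and 24 hours with fractions and peroxide together. No pretreatment slot is needed. Titrate peroxide in that medium beforehand, and keep every fraction until a 5 µM carnosic acid reference has worked.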